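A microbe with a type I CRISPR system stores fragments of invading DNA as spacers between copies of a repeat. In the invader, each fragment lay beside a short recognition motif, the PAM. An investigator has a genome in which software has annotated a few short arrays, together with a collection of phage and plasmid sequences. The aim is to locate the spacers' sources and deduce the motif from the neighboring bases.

Searching immediately can lose true targets and miss the PAM. Suppose the software leaves k repeat bases on every spacer. Each matches the invader one time in four, adding about 0.75k mismatches overall. At the 5′ end, they also overlie the PAM, excluding it from any flank. But repeat bases are shared, whereas real spacers differ. Therefore, first stack distinct, oriented spacers by each end and find any run of several nearly invariant terminal columns. Return that run to the repeat, confirm that internal repeats agree, and then search.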